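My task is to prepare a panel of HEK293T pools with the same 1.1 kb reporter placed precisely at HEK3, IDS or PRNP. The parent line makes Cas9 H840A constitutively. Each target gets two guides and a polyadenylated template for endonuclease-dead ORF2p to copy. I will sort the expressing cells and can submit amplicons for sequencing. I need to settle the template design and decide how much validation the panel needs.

Junction accuracy varies by locus and by end, even when every cell collected expresses the reporter. One good target therefore cannot vouch for my other two.

I will give every template two 30 nt primer binding sites. At AAVS1, that takes first-strand junction reads from about half clean, with 13 and 17 nt sites, to about four fifths, without the efficiency loss that comes at 50 nt. How much length matters elsewhere is not established. At 30 nt, I expect HEK3 and IDS to be almost entirely clean. PRNP retains first-strand errors, mostly deletions in a genomic T tract, and their cause is unknown.

Three targets mean six junction amplicons, each sequenced from independently edited pools. I will use broad gel cuts and analysis windows, report the fraction without indels, and compare leading errors with the complete template, listing insertions and deletions separately. Long reads will test payload integrity.

If PRNP falls short, I will test another guide pair, which may or may not help, and reread both ends. Each target joins the panel only on its own accuracy and yield.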